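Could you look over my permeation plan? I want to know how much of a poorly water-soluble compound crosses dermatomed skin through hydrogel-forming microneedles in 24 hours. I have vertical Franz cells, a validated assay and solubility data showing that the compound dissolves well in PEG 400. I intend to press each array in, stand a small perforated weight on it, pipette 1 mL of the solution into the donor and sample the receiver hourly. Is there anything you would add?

Your reservoir is liquid PEG 400, in which the hydrogel barely swells. The needles must draw water from the skin, and a loose weight can let them lift out first, leaving cells that deliver nothing. Replace it with a clamped grid.

1. Attach the skin beneath a 0.5 mm steel spacer ring, which surrounds the array and leaves room for swelling.
2. Support the skin on dental wax and press the array in for 30 seconds.
3. Cover the ring and array with a rigid, open steel grid, set the donor on top, and clamp everything to the receiver. This step matters most.
4. Only then add your 1 mL and seal the donor.
5. Start sampling by 15 minutes, with enough receiver co-solvent to maintain sink conditions.

Include controls without needles. When you dismantle each cell, confirm that the needles are swollen and embedded. Unswollen needles and a blank receiver indicate lost insertion. Evidence for this arrangement is limited, so pilot the spacer against your own backing thickness and swelling.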